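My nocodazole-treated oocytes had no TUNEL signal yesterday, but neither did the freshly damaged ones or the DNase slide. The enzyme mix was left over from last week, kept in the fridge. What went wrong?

The leftover enzyme mix has almost certainly died. TdT loses activity once diluted into labelling solution, so the mix needs making just before use. A blank DNase slide means the assay failed, and this run tells you nothing about nocodazole.

You may not need new oocytes, because the breaks should still be there in the fixed samples.

1. Make fresh mix from enzyme stored at minus 20°C, and keep it on ice and dark.
2. Test it on the DNase slide first. Soak off the coverslip in PBS, wash well, and label for an hour at 37°C in a humid box under Parafilm. Use spare fixed cells if the mountant has set hard.
3. If that lights up, relabel the rest together. Treat the result as provisional and take your final numbers from a fresh run.

If fresh mix also fails, check the microscope channel with a slide you know is fluorescent, then try a new enzyme tube, especially if the stock was in the fridge too. After that, use fresh DNase in buffer containing magnesium and calcium, and check permeabilisation.

In future, mix only what you need that day and aliquot the label solution to spare it repeated thawing.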